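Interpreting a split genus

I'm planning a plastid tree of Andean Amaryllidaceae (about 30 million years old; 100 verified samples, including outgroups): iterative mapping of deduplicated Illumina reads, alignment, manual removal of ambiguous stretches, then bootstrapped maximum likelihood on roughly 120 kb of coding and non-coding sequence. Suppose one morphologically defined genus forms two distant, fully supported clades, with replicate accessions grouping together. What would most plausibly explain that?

Your sequence starts as a plastid genome, usually inherited through the seed parent, and is extracted alongside plastid fragments lodged in nuclear and mitochondrial DNA. Those fragments can map too, but true plastid reads normally far outnumber them in leaves, even after deduplication. They are unlikely to take over enough of the consensus to move whole species consistently.

At alignment, fast-changing non-coding DNA could introduce false similarities. To produce two distant, fully supported clades, though, those errors would have to agree with each other and outweigh the real signal across several branches. Plastid DNA diverges only modestly over 30 million years, so saturation is slight, and you are removing the ambiguous stretches. Residual errors might shift a short branch, but hardly create this split.

The important loss happens at the source, because the plastid leaves the pollen parent's history behind. Your 120 kb behaves as one locus, and full support describes that locus alone. Hybridisation followed by backcrossing can give a species another lineage's plastid while preserving its appearance, and replicate accessions would share it. Incomplete lineage sorting is less plausible across distant clades unless the intervening branches are very short.

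I would therefore accept the split as real: the genus carries two separate plastid lineages. Most plausibly it is not a natural group, having been defined by convergent or ancestral floral traits, with plastid capture the serious alternative. Compare nuclear loci before changing names. The same split would confirm non-monophyly, whereas a united genus would point to capture.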